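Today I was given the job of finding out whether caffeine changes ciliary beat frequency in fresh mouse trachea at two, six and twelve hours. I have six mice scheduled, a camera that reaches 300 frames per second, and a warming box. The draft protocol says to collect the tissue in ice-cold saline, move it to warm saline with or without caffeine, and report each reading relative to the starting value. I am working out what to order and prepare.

The liquid comes first, because warm saline would leave me nothing beating by evening. Potassium alone would cover only my first time point, after which frequency would fall. I need glucose too. For a liter I will weigh 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose, giving 150, 4.15 and 10 mM. I won't trim the glucose, as less is untested. Beating should last the twelve hours without calcium, magnesium or buffer.

The ice-cold saline has to go as well, since it would cost me a large share of the beating cells at once. I will dissect, hold and film in the new solution, with the box at 37.5 °C, no CO₂ and no refrigerated spares.

Next is the baseline. This bath by itself lets frequency climb by something like a third, and I could easily attribute that to caffeine. The reason is unknown, and complete medium would not spare me. Each mouse must supply treated and untreated pieces for every time point, and I will compare within those pairs.

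For each field I will take one second at 300 frames per second for frequency, then ten seconds at 30 for beating-cell counts and 1 µm bead tracks. Otherwise a few healthy cells could disguise ruined tissue. Net displacement over path length should top 0.9 when fresh, while about 0.2 means the beads are just diffusing. Some slowing of flow by hour twelve can occur even in complete medium.

The backing for this recipe is slim and covers only frequency. I will first run all twelve hours against L-15 with 10% fetal bovine serum, following drift, flow, viability and pH. If the caffeine question turns out to involve extracellular calcium or fixed pH, I must add calcium or buffer. I also won't assume this carries over to cultures, human samples or longer runs.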